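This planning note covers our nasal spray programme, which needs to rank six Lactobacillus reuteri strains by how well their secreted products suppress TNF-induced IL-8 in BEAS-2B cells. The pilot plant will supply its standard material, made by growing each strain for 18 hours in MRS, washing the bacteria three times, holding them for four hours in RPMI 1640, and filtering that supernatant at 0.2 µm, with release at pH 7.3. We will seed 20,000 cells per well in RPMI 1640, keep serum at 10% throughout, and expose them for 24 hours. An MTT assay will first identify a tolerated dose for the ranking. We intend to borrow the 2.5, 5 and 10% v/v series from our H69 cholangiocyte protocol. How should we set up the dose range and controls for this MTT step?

What would I learn if all three doses gave full viability? I would know that 10% is tolerated, but not whether it is anywhere near the limit. A series chosen for cholangiocytes does not establish that for airway cells.

Is there a reason for me to stop at 10%? There might be with spent MRS, which is acidic and can itself affect cells. Here, three washes remove the broth, filtration removes the bacteria, and the product is RPMI at pH 7.3. I therefore need neither an MRS control nor neutralisation, and plain RPMI is the matching vehicle.

Could stopping there hurt the ranking? I think so. Four hours of secretion by washed bacteria may yield dilute material, so all six strains could look harmless and then equally inactive. Because the product is already in culture medium, I can test much higher fractions with serum held constant. Nutrient depletion could matter at the top, but that is part of the tolerance I want to measure.

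Could a normal MTT reading conceal damage? Live bacteria cannot supply the signal after filtration, although secreted reducing compounds might. A dose tolerated alone might also injure cells alongside TNF, and I could later mistake that injury for IL-8 suppression. Both possibilities are cheap to check.

Does the serum worry me? It alters the BEAS-2B phenotype, but it is the same in every well, so it should not create a false dose response.

What would I run, then? I would test each strain at 2.5, 5, 10, 25 and 50% for 24 hours, with final serum at 10%, in triplicate wells on three days. I would use RPMI vehicle as the viability reference and detergent-killed cells as the floor. My two precautions would be cell-free MTT blanks containing each supernatant and running the series with and without the intended TNF challenge.

I would rank at the highest common dose at which all six strains retain at least 90% of their matching vehicle signal. I am fairly confident that 10% will pass and think 25% probably will, but 50% is uncertain.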